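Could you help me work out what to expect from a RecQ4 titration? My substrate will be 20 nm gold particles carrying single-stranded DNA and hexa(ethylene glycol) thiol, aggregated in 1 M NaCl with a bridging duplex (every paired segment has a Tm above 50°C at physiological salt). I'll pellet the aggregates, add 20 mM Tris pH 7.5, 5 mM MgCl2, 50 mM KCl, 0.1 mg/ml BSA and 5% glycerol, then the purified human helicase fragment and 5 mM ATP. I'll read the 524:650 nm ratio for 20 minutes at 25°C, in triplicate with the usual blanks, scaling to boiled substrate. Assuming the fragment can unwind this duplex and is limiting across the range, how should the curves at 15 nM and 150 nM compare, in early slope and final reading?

Ordinary helicase kinetics were worked out on free duplexes, where every substrate is accessible and one unwinding event gives one unit of signal. Your aggregates only partly meet those conditions. The enzyme must work inward from exposed surfaces, each particle is held by several bridges, and separated strands can pair again, which RecQ4 may itself encourage. The absorbance ratio is also not linear in the number of bridges broken. These effects can produce a lag and distort proportionality. To erase the difference between doses, though, accessible sites would have to be saturated near 15 nM, or annealing would have to overtake unwinding at 150 nM. Neither fits your premise that the enzyme is limiting throughout.

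The assay also relies on the aggregates surviving the move from 1 M NaCl into reaction buffer, so could they disperse without unwinding? That would require duplexes melting above 50°C to fail at 25°C. Your 50 mM KCl and magnesium should keep them well clear of that, even with ATP binding most of the magnesium, and multiple bridges stabilise the network further. The glycol coating limits protein adsorption, and another 150 nM protein is small beside roughly 1.5 µM BSA. I would expect little drift, and your no-enzyme and no-ATP blanks would reveal it.

You should therefore see the 524:650 ratio rise at both concentrations, with a clearly steeper early slope at 150 nM. Tenfold is the ideal expectation, but the measured factor need not match it exactly. At 20 minutes, 150 nM should also read higher and lie closer to the boiled value, while 15 nM should show only partial dispersal. The final readings will probably differ by less than the slopes as the faster reaction levels off, and would converge only if both had time to finish. Use the early slopes to compare activity.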